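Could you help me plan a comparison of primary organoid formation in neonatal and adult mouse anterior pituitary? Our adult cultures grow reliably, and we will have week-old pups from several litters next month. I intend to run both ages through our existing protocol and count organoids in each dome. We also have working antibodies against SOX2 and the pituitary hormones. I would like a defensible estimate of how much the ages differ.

The most important change is to add a second medium. The factor-rich adult recipe holds neonatal cells back, so your existing protocol could show little difference even when a large one exists. Neonatal stem cells may already make enough of some supplements, although that explanation is unproven.

1. Make a reduced medium by adding RSPO1, EGF, the p38 inhibitor SB202190 and cholera toxin to your supplemented serum-free DMEM/F12 base at your current doses. All four are needed. Omit FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. IL-6 helps prolonged passaging but is unnecessary here.

2. Make at least three independent preparations per age, and split each between reduced and complete medium. Seed 10,000 cells per Matrigel dome. Feed all four conditions together and count on the same culture day, before passaging.

3. Compare ages within each medium, with reduced medium as your primary result. Test the age-by-medium interaction in a two-way model with preparation as a random effect.

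4. Check that reduction lifts neonatal yield and preserves adult yield. An adult decline would exaggerate the age ratio.

5. Stain each starting suspension for SOX2. Report organoids per seeded cell and organoids ÷ (cells seeded × SOX2-positive fraction). Pups have roughly three to four times the stem cell frequency, so their advantage per stem cell will be smaller.

6. Confirm that the organoids are SOX2-positive and hormone-negative.

The recipe has little independent validation and is supported only for week-old mice, so treat your ratio as approximate and specific to the medium. If step 4 fails, or you change ages, remove factors from complete medium one at a time and look for gains as well as losses relative to it. Keep those whose removal lowers yield, then test that combination in every group, since single omissions can hide redundancy.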